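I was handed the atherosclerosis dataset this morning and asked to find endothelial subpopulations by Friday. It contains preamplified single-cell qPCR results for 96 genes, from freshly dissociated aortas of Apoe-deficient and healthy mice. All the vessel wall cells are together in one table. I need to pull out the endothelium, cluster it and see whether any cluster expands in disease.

I'll first compare Myh11 levels in Cdh5-positive candidates with real smooth muscle, separately by condition, since disease lowers both markers. All the endothelium could carry traces, and a Myh11-negative gate would then empty my clustering input. That pattern is thinly documented, so my plots must show it. If they do, I'll cut halfway between the median Cts, within a clear gap, keeping later or undetected signals and flagging overlaps. Before clustering, I want Gpr116 and Eltd1 generally present and Lgr6 and Mrgprf low. Faint Myh11 alone won't justify naming a cluster transitional.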